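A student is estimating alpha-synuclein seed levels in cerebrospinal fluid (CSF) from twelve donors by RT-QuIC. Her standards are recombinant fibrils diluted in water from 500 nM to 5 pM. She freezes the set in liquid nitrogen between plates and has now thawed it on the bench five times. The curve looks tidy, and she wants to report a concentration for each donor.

**Question 1. Why is a tidy curve not enough?**

Fibrils frozen in water can seed markedly faster after one cycle and faster still after five, especially at low concentrations. Such standards make unknowns read too low. Recombinant seeds in CSF show no obvious freezing shift, but CSF itself can speed or inhibit seeding, with results differing between laboratories. Her standards therefore differ from her samples in two important ways. Checking the seeds' own thioflavin T signal will not help, because it can fall while activity rises.

**Question 2. How should she rebuild the calibration?**

Above all, she should store concentrated stock in single-use aliquots, prepare standards in seed-negative CSF and make any water dilutions fresh. She should log freezing before and after dilution separately.

Next, she should spike one dose into several donors' seed-negative CSF and into water to find the direction and spread of the fluid's effect. She should allow extra run time and record red cell counts, since even invisible blood can add hours.

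The freezing evidence comes from one laboratory and may not apply to patient seeds. To measure it locally, she should give whole series zero, one and five cycles in each diluent. These should run together in replicate wells, in three independent experiments, with unseeded controls that stay flat.

**Question 3. How should she calculate and report the results?**

She should score lags blind, taking the last reading before fluorescence leaves baseline, and fit lag = a − b × log10(concentration) over the straight region. A sample shifted by Δt relative to the standards has apparent/true concentration = 10^(−Δt/b). If b were 4 hours and the standards ran 2 hours early, Δt would be +2 hours and she would report about a third of the true value. She must also compare slopes, because one offset cannot correct a shift concentrated in weak standards. Quantities compared across donors should be reported as approximate.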